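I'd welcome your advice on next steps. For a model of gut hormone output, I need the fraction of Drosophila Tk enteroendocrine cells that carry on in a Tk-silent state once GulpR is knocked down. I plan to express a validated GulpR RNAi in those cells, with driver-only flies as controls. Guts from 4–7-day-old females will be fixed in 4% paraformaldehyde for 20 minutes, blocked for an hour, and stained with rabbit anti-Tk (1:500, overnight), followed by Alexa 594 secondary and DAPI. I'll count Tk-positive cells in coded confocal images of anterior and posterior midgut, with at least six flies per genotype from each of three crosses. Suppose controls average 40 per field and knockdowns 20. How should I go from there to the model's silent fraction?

Let's write down the tempting calculation: (40 − 20)/40 = 50%. To call that the silent fraction, we must assume that all twenty missing cells are still there. Yet a cell that stopped making Tk, one that died and one that never formed all give the same result with this antibody, and DAPI cannot tell us which nuclei belong to Tk cells.

That ambiguity could account for the whole effect. Knockdown can act during development, and nothing here shows that GulpR is dispensable for cell formation or survival. We could have forty cells with half silent, or twenty with none silent. Validating the RNAi doesn't separate these.

We therefore need a count independent of current Tk expression. Prospero co-staining is the quickest: unchanged total enteroendocrine numbers would favour persistence, while about twenty fewer per field would favour absence. We should match regions and normalise for gut dimensions. Because Prospero also labels other subtypes, a permanent label is better, using Tk-Gal4 with FLP-out to activate a ubiquitously driven reporter. Ordinary UAS-GFP could fade along with Tk promoter activity.

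For now, we can report 50% fewer detectably Tk-positive cells, with the silent share of the original population anywhere from zero to about a half. To get the model's value, we count lineage-labelled, Prospero-positive cells lacking Tk and divide by all lineage-labelled, Prospero-positive cells, comparing with the control baseline. Any fall in labelled cell number should enter the model separately as missing cells.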